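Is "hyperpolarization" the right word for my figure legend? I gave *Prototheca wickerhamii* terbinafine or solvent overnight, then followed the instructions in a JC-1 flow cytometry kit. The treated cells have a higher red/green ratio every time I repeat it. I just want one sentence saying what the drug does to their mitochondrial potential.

Not yet. Depolarizing this species with CCCP can produce that same increase, though nobody knows how generally. For now, write: "Terbinafine increased the JC-1 ratio, possibly reflecting mitochondrial perturbation, but the assay was unvalidated and has behaved paradoxically in this species." Then rerun with identically stained CCCP tubes. If they clearly fall below solvent, your reading is provisionally supported, pending a second probe that passes its own uncoupler control. If they stay level or rise, claim neither hyperpolarization nor depolarization, however consistent your repeats are.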